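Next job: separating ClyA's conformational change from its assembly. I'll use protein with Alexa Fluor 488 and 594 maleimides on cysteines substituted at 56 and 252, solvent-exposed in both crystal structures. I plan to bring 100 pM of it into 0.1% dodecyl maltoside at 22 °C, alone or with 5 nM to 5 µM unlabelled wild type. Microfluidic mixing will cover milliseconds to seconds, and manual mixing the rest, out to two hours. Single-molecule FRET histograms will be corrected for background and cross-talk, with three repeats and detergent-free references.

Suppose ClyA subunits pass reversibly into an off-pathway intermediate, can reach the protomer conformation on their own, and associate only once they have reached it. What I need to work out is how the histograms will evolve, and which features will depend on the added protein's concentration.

If this gave a wrong answer despite clean controls, I would look first at the labelled protein. Detergent-free references cannot show whether the dyes alter the conversion, and the wild type is invisible. To change the overall pattern, though, the labels would have to create a trap or prevent co-assembly. Both sites are exposed in both end states, and the dyes have flexible linkers, so modest rate shifts are much likelier. With at least a fiftyfold excess of wild type, labelled subunits will also rarely be neighbours, making dye clashes and intermolecular FRET minor.

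The other blind spot is that FRET reports a distance within one subunit. Free and assembled protomers may therefore overlap, and an unchanged peak would not prove that assembly had failed. That could limit your assembly readout without obscuring the earlier conformational steps.

Under your scheme, expect the monomer peak to fall as an intermediate peak rises, provided that entry into the intermediate competes well with protomer formation. The intermediate will then drain back through the monomer while the protomer peak grows. Once monomer and intermediate have equilibrated, they should decay together in a roughly fixed ratio. States lasting longer than a burst of about a millisecond will exchange peak areas at fixed positions. At 100 pM alone, the endpoint should be mostly free protomer: even an illustrative association coefficient of 100,000 per molar per second gives a timescale of about a day.

The peak positions, early intermediate kinetics and initial formation of the protomer conformation should be independent of added protein. What changes is the subsequent association: more wild type makes oligomers appear sooner and leaves less free protomer, until conformational conversion limits the rate. If that conversion is appreciably reversible, assembly will also pull the remaining monomer and intermediate down further at late times.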